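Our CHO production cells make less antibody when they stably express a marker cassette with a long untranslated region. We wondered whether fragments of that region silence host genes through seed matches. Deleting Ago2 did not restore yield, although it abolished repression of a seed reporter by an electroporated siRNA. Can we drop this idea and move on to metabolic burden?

Keep it open until you have tested stably expressed controls. Ago2 deletion can stop a delivered siRNA while sparing expressed shRNAs, possibly through other Argonautes. Evidence across labs is mixed, so check your CHO cells. Express two shRNAs known to repress seed reporters, plus a scrambled control, matching your cassette's vector, selection and timing. Confirm expression and compare within each genotype. If deletion disables both shRNAs while yield stays low, that argues against seed silencing. If they still repress, you have shown only that Ago2 is unnecessary.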